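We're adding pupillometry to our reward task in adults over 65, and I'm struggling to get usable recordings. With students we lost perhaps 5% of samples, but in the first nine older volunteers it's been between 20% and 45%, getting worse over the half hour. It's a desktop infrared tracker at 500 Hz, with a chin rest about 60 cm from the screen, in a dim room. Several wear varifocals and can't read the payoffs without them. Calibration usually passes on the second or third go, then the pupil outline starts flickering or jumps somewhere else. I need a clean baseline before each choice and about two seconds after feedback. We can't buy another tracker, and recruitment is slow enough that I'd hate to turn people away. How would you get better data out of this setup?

My first suspect is drooping eyelids, made worse by fatigue and dry eyes, with spectacle reflections causing the jumps. Watch the eye image during a dropout to see whether the lid covers the pupil or the outline leaps to glare.

For lids, lower the camera so it looks up beneath them, and keep stimuli at or slightly below eye level. Raise the room lighting moderately, since a smaller pupil clears the lid more easily, then keep it fixed for everyone. Run five-minute blocks with eyes-closed rests, and invite blinking between trials. Track the better eye, use ellipse fitting if available, and ask people to skip mascara.

Varifocals make people tip their heads back and peer through the bottom of the lens. Offer inexpensive single-vision readers in several strengths, or enlarge the payoffs enough to manage without glasses. If they need their own pair, tilt the frames slightly to move the glare, restrict the search area and reset the pupil threshold.

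Allow a second of fixation before each choice, starting the trial only once the signal is stable. Interpolate gaps up to about 500 ms with 100 ms of padding, and reject trials missing over about a quarter of either window. Rescore your nine this way, since losses between trials hardly matter. For anyone still difficult, two shorter visits should save more trials.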